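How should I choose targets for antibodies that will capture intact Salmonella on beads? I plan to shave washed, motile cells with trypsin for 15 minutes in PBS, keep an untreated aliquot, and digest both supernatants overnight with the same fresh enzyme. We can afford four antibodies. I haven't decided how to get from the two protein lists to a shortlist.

Best answer. The usual concern is that intact proteins in the control will escape identification, but your matched overnight digestion largely deals with that.

The harder matter is that you need something attached to the cell, and are measuring what ends up in the liquid. Whenever a treatment can affect release or recovery, appearing only after that treatment says little about where a molecule was beforehand.

Soluble exported proteins such as FlgM can appear in shaved Salmonella samples while the digested control shows none. Why is unresolved. Picking the cleanest differences could therefore buy you an antibody against something that floats away from the cells.

Don't accept trypsin-only detection as proof of surface location. First divide your hits into surface-anchored, secreted and cytoplasmic proteins, and use ribosomal proteins and elongation factor Tu to judge lysis in each aliquot. Record trypsin-only secreted hits as protease-dependent recovery, and leave them off the shortlist. Choose your four from the anchored group, then test each antibody on intact, unshaved cells before coupling it to beads.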